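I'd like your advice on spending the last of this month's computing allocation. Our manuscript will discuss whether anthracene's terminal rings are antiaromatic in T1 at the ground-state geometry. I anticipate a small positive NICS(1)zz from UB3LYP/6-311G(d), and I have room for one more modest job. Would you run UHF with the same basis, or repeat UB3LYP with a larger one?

The usual move is to enlarge the basis and trust the sign if it holds, but that leaves the method itself unchecked. Run UHF.

For vertical triplet anthracene, UB3LYP yields values about 10–30 ppm more positive than full π-space CASSCF, even with ⟨S²⟩ essentially at 2. The central ring is antiaromatic regardless. Your terminal rings are weakly antiaromatic in UB3LYP, nonaromatic in CASSCF and weakly aromatic in UHF, and the disagreement alone doesn't pick a winner.

1. Submit UHF-GIAO/6-311G(d) with exactly the coordinates and probes of your UB3LYP job.
2. List both NICS(1)zz values in the manuscript, along with isotropic NICS(1), which should read nonaromatic for these rings with UB3LYP.
3. Treat differing signs, or a near-zero value from either method, as a method-dependent label. Expect that outcome here.
4. If next month's allocation allows, obtain a third opinion from state-optimized CASSCF(14,14)/6-311G(d) with GIAOs in Dalton, using the same geometry and only the orbital shielding contribution.

Draft the manuscript to say that the terminal rings are borderline and that their label depends on the method.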